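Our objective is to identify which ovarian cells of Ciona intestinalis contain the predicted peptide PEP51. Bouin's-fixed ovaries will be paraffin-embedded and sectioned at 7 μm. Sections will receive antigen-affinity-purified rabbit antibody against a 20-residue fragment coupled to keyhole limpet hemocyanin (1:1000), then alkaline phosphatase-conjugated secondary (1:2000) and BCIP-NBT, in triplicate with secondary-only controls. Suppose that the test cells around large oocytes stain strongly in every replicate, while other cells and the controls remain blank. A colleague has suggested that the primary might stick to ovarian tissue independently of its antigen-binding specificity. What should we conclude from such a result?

An antibody arriving on this section meets fixed, dehydrated and rehydrated tissue. Bouin's fluid has stopped cellular activity and cross-linked peptides near where they lay, so the later incubations give little opportunity for a peptide to collect in one cell type. What matters is what holds the antibody there through the washes.

The colleague's suggestion has a physical basis. Test cells are packed with granules containing sulfated polysaccharides, which could hold immunoglobulin by charge, and omitting the primary does not test the primary's own stickiness. To explain the result, however, such binding would have to be strong at 1:1000, survive washing, and spare the yolk-rich oocytes, follicle cells and connective tissue entirely. The secondary is also an immunoglobulin, meets the same granules at a broadly similar dilution, and leaves no signal. Affinity purification has removed most unrelated rabbit antibodies and, provided the column carried peptide without hemocyanin, most anti-carrier antibodies too. General stickiness is therefore an unlikely explanation for so strong and selective a pattern.

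Next, the substrate could meet endogenous alkaline phosphatase. Little should survive Bouin's fixation and paraffin embedding, and the blank controls, developed identically, exclude both that and confusion with natural pigment.

Finally, the binding site could recognize a similar sequence in another protein. This remains possible with any single anti-peptide antibody, but nothing here points to it.

The reasonable conclusion is that PEP51 immunoreactivity is localized to the test cells around large oocytes, making them the likely site of the peptide or its precursor. Blank cells could still contain amounts below detection. Peptide preabsorption and concentration-matched rabbit IgG would address the colleague's point directly and would be expected to give blank sections, while establishing the exact 51-residue form would require mass spectrometry.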